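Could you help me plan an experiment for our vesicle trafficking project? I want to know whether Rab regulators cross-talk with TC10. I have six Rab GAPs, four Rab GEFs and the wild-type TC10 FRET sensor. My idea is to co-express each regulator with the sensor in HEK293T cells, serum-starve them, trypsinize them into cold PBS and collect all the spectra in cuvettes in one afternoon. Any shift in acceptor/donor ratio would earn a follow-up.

Split the panel, because your preparation suits only the GEFs. The TC10 sensor sits at baseline in starved, trypsinized, chilled HEK293T cells, so even an effective GAP would appear to do nothing. In fixed, attached monolayers it reads nearly fully active.

Why the difference? Losing adhesion is the likely cause, though serum withdrawal could also account for it. You needn't settle that, provided you follow each preparation in full.

For the six GAPs, grow cells on poly-L-lysine-coated plates and leave them in serum. At 48 hours after transfection, fix them in place with 1.0% formaldehyde in PBS for 15 minutes. Wash twice with PBS and read the plate straight away, including p50RhoGAP as a positive control.

For the four GEFs, begin a 6-hour starvation at 48 hours, in medium with 2.0% bovine serum albumin. Wash with PBS, trypsinize briefly, resuspend in cold PBS and keep the cells unfixed on ice until reading.

A shift won't prove direct action on TC10. Give each arm its own sensor-only control, and follow up GAPs that lower the plate ratio and GEFs that raise the cuvette ratio.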